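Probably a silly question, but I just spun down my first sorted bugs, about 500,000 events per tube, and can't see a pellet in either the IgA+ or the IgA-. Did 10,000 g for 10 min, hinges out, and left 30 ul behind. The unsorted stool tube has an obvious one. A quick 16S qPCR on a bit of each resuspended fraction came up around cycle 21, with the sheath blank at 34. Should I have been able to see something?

No, you wouldn't expect to see anything. Half a million bacteria amount to roughly a nanolitre or less, and you generally need tens of millions for a visible pellet. The stool tube has far more cells, plus debris.

Your qPCR shows that the material is there. Thirteen cycles ahead of the sheath blank means several thousand times more template than background, so carry on with extraction or library preparation.

Your spin was fine, and a few habits will help keep recovery consistent:

- Keep the hinges out, pipette slowly from the opposite wall, and leave the same 30 µl behind.
- Use low-binding tubes and skip extra washes, since each one loses cells.
- Add lysis buffer directly to the collection tube and rinse it down the hinge side, where the cells may have settled as a thin film.
- Elute in a small volume, around 20 to 30 µl if your kit allows. The DNA may read very low or be undetectable by Qubit, so judge it by qPCR.

If you aren't extracting today, freeze the fractions at -80°C. Use the same PCR cycle number for both, and sequence the sheath blank and an extraction blank alongside them so that you can recognise any background taxa.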